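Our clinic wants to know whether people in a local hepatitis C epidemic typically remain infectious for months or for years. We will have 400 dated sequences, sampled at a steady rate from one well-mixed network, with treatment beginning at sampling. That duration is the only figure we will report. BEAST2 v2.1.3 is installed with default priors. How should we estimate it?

A birth-death SIR fit will also estimate population size N and per-pair transmission rate β. Early growth informs their product, and quantities tied that way can be wrong in opposite directions. Your version can put N about fivefold high and β about tenfold low. The reason is unknown and reports are mixed, so check by simulation if a later project needs either number.

Your duration, however, is the reciprocal of the summed removal and sampling rates. Neither N nor β enters that calculation, and BEAST2 estimates those two rates well even when N and β are off.

Go ahead with the ordinary birth-death SIR analysis. Enter the tip dates, run replicate chains to convergence, calculate the duration for each posterior sample, and report its median and credible interval.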